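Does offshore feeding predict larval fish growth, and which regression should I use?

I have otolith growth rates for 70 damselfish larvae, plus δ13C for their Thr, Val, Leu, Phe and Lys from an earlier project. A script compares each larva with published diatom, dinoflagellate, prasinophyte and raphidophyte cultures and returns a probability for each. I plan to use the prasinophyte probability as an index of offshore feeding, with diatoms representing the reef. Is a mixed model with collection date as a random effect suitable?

The mixed model may be fine, but check the predictor first. You have no isoleucine, and diatom and prasinophyte cultures overlap on the five amino acids you list. Your script will still print probabilities, so you could get a flat slope even if feeding habitat strongly affects growth. Five compounds can be enough: with Ile present and Lys absent, the four groups stay apart.

Here is the order I would work in.

First, return to the raw culture values, including Ile. Subtract each culture's six-compound mean from its values. Delete one centred column, as the others determine it, and run linear discriminant analysis with leave-one-out cross-validation.

Second, start again with your five compounds, subtracting the five-compound mean. Simply deleting Ile after centring on six would retain its information and make your panel look better than it is.

Third, compare the diatom and prasinophyte entries in the two confusion matrices. This is the deciding check, since the other groups can keep total accuracy respectable. The overlap has thin support, from one library with no stated error rate, so get your own figure.

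Fourth, if they merge, try to obtain Ile from the earlier project's files or extracts. Centre larvae and cultures identically, reclassify, and flag larvae distant from all clusters. Cyanobacteria are not among your classes, and the probabilities must sum to one anyway. Even a sound probability describes resemblance and is no measure of the fraction eaten.

Fifth, if Ile is gone, abandon this index. Pooling the pair is legitimate, but it combines your reef and offshore markers. Relate growth to centred Phe, Thr and Lys individually instead. Reef feeders tend towards higher Phe and lower Thr and Lys, which you should verify with local animals.

Finally, if you can sample consumers from known habitats, train a habitat classifier on their carbon values plus Phe and Lys δ15N. Once cross-validated, it would give your regression a more direct predictor.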